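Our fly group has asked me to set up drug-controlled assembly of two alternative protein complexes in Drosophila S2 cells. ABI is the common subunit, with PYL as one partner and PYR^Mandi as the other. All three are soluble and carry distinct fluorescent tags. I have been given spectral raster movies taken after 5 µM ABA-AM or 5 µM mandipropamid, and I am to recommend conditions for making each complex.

A quick sign-off would label the ABA-AM condition "PYL complex only" when it may contain both. In mammalian cells, that dose weakly engages PYR^Mandi despite PYL's competition, while mandipropamid leaves PYL apparently untouched. I cannot assume fly cells match, so I will check both directions.

I need cells with three intensities inside a threefold range. For each receptor with ABI, I will correlate the movies and take max(Gij/Gi, Gij/Gj), the cross-correlation amplitude over each autocorrelation amplitude. A meaningful diffusion fit will mark a faint signal as real, and unfittable noise will count as zero. Then I will subtract unlinked tags and scale to tandem fusions imaged that day.

Above all, any leak means new movies at lower doses. I will try 200 nM ABA-AM, aiming for under a tenth off-target binding with enough PYL complex remaining. The two drugs need not give equal yields.

Finally, I will pin the receptors to different structures and check ABI's overlap with each before and after dosing.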